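A molecule can be plentiful and still look scarce if the spot by which we recognise it is covered. Vaccine researchers meet this when they stain cells for HIV's envelope protein. A sugar chain can shield the site that their antibody seeks, so a well-made protein barely registers. Antibodies aimed elsewhere reveal it. Any measurement through a single site reflects access as well as amount.

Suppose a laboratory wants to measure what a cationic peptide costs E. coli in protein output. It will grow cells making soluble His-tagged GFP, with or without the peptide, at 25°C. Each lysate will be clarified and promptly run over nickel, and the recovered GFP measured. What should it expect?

This comparison also goes through one site, and only one sample has an extra part that could obstruct it. The nickel corresponds to the antibody and the tag to its target. The peptide may do what the sugar does, although here masking is unproven. Such fusions often wash through, so expect the peptide to look costlier than it is.

A column can't simply aim elsewhere, so the remedy differs. Add the mild detergent sarkosyl to both lysates, at 0.2%, before clarifying. Mix for 15–18 hours at room temperature, and keep 0.2% in the elution buffer. This can sharply improve capture while leaving GFP folded. Then blot the flow-through and wash for GFP, and count whatever still escapes before attributing any difference to production.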